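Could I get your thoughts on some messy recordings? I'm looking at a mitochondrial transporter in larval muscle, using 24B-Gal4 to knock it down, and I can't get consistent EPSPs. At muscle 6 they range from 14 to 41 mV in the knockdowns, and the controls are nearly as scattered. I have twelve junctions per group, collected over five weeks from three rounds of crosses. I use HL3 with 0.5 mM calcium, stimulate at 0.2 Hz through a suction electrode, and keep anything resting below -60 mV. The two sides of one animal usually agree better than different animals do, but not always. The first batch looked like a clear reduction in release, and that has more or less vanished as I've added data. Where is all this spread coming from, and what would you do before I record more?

My first suspect is inconsistent recruitment of the two motor axons, with differences between days and animals on top. Since the controls scatter too, the spread is probably mostly technical.

- Muscle 6 receives both Ib and Is inputs, and catching only one could explain much of a 14 to 41 mV range. Raise the stimulus gradually in each cell, look for two amplitude steps, and record at about 1.5 times the upper threshold. Use a snug suction tip and avoid stretching the nerve.
- Release depends steeply on calcium around 0.5 mM, so small saline differences matter. Add calcium from one liquid stock, exchange the dissection saline thoroughly, and keep pH and bath temperature constant.
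- Muscle condition and size vary even among cells that pass your voltage cutoff. Stick to one segment, such as A3, require an input resistance of at least 5 megohms, and use wandering larvae from uncrowded vials.

Before recording more, plot the existing EPSPs by date, cross and animal, then against mini amplitude and resting potential. Shifts shared by both genotypes on a given day point to saline or temperature. EPSPs that track mini size point to the muscle. Jumps between two levels within a trace, or very different sides with similar minis, point to recruitment. The better agreement within animals suggests that day or preparation contributes, though it can't tell you which.

Next, spend a day or two on controls with these changes. If they remain scattered, try two-electrode voltage clamp, which removes much of the influence of membrane properties and avoids nonlinear summation.

For now, you don't have good evidence of reduced release, although these data could hide a modest effect. Small first batches often exaggerate differences. Run a fresh, blinded comparison with both genotypes interleaved each day, and fix the sample size beforehand using the new control variance. Ten to twelve larvae per group is a reasonable start. Average junctions within each animal, and compare quantal content as well as EPSP size. Use 24B-Gal4 with a neutral hairpin as the control, reared alongside the knockdowns, since a muscle driver alone can shrink minis and raise quantal content.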